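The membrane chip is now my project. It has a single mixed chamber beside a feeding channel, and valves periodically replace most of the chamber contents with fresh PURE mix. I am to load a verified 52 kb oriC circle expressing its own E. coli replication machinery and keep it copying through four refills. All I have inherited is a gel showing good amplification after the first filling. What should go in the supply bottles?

One chamber means shared proteins, so with plain mix any shortened circle could outrun mine. But that circle must first form, probably when a large one breaks and is religated. If I limit that, I may never need to partition the chamber.

I will put 8% (w/v) dextran 200,000 in both the PURE and feeding bottles from the first filling, since I cannot count on a later rescue. This chip is untested, so I will also run it without dextran, compare late samples for smaller bands and steady full-length amplification, and sequence the final DNA.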